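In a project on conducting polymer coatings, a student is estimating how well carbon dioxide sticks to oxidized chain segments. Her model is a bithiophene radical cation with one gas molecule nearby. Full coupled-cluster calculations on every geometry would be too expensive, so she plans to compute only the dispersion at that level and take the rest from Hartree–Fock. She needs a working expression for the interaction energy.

Taking both terms from one spin-pure determinant seems consistent, but it imposes a restriction that only dispersion needs. Write the HFLD energy as ΔE = ΔE_ref + E_disp. Changing the reference leaves E_disp nearly constant, so the difference falls almost entirely on ΔE_ref. Unrestricted Hartree–Fock (UHF) tends to match or improve on restricted choices there, possibly through spin polarization. Hence use

ΔE = ΔE_UHF(counterpoise-corrected) + E_disp(quasi-restricted orbitals).

UHF's troubles in MP2 do not carry over. Consider restricted reference energies only if ⟨S²⟩ for the cation or complex deviates strongly, taking 0.2 as a rough warning.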